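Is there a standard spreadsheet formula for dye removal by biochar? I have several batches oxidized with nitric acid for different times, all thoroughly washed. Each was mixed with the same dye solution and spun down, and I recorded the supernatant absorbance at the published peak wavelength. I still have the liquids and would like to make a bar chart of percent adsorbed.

Most people would subtract a char-only blank and plot the percentage drop. That can overstate removal, because even well-washed nitric-treated char may release substances that seem to bind dye in solution, shifting its peak about 35 nm redward. Subtracting their color does not move the peak back.

Scan your saved liquids across the visible range, along with matching char blanks and a dye-only control. Use 100 × (1 − residual concentration/control concentration) only where the corrected band keeps its position, shape and response to added dye. A batch with a shifted band gets a note explaining the interference and no bar.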